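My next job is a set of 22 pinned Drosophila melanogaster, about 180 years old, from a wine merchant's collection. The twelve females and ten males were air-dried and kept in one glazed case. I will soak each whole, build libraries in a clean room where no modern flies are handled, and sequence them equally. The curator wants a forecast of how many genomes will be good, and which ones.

Contamination with present-day fly DNA is what everyone will ask about, but the clean room largely takes care of that.

What gives me pause is ranking specimens of unequal bulk when nothing but evaporation preserved them. Decomposition runs until the water has gone, and water probably leaves a small body sooner. The amount of tissue at death could matter much less than how quickly it became stable.

My females would have weighed about 1.8 mg and my males about 1 mg. Their years in the same case would not erase a difference made in the first days. If I promised the curator the females and wrote off the males, I could have it backwards.

So I'll forecast that the weak genomes will come mainly from females, and that a male has enough DNA to do well even at this age. Taking a third to a half of the females gives four to six weak libraries, and a cautious tenth of the males adds one. That leaves fifteen to seventeen good genomes, and with flies this old it could be a few fewer.

I'll tell her that I trust the direction more than the numbers, that slow drying is unproven, and that other groups get mixed results. To check, I'll compare the sexes on insert length, mapped fraction and duplication in a shallow run. Until then, most of the reserve stays assigned to females.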